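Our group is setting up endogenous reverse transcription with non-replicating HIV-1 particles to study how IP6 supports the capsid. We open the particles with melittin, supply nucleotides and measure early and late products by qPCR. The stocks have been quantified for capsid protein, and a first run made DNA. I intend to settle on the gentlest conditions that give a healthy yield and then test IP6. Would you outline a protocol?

Choose your melittin dose by how clearly it reveals the IP6 requirement. DNA synthesis can need less melittin than IP6 dependence does, so the gentlest productive condition may conceal the effect you want. At 50 nM capsid protein and less than about 2.5 µg/mL melittin, unsupplemented late DNA may even approach the supplemented level.

1. Hold the particles at 50 nM capsid protein. Use 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.
2. Take 10 µg/mL melittin as your starting condition within a series of 1, 2.5, 5, 10 and 20 µg/mL. Run every dose both with 40 µM IP6 and without it. This pairing matters most.
3. Add controls that omit melittin and controls that omit dNTPs. Incubate everything at 37°C for 16 hours.
4. Quantify early and late DNA. For each dose, calculate late copies with IP6 divided by late copies without IP6. When the latter matches the no-dNTP background, the ratio is only a minimum.
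5. Settle on a dose where the ratio is high and no longer rising, and where the IP6 reaction still yields well.
6. Should late DNA persist without IP6, verify that it needs dNTPs, which rules out plasmid carryover. Then increase melittin before concluding that your capsids are unusually stable. A drop confined to the unsupplemented reaction points to inadequate membrane disruption.
7. If you later add a cGAS readout, test your dose on naked DNA, because more than about 25 µg/mL can inhibit that step.

The low-dose effect rests on a single laboratory's qualitative evidence, and protection by incompletely stripped membrane is only a proposed cause. Recheck the series when the melittin lot, particle concentration or lipid contamination changes, and do not assume that the threshold applies to detergent-treated particles or isolated cores.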